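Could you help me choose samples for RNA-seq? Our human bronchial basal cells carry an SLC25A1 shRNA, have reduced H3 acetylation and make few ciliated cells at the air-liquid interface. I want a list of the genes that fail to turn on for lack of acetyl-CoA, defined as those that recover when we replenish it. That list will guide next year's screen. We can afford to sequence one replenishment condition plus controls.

Make that condition citrate plus the uptake transporter SLC13A5, which basal cells barely express. ACSS2 with acetate is the tempting choice, but in these cells it can deepen the ciliation defect even though ACSS2 raises total acetyl-CoA. Your list could then miss the very genes you want.

Before sequencing, confirm that intracellular citrate rises. Check FOXJ1 promoter accessibility and H3K27 acetylation around day 2 after airlift, then ciliated area, FOXJ1 mRNA and goblet cells at three weeks. Expect partial recovery.

Sequence control cells, knockdown cells, and knockdown cells expressing SLC13A5 with and without citrate. Harvest around day 2, since later differences will largely reflect cell composition. Keep genes that fall with knockdown and move back with citrate, without demanding full recovery. Call them citrate-dependent, and use qPCR to check that leading candidates also fall with ACLY knockdown and recover with wild-type SLC25A1 but not transport-dead R282H.

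Test ACSS2 separately if you wish. It probably feeds a different acetyl-CoA pool, although overexpression itself might do the harm.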